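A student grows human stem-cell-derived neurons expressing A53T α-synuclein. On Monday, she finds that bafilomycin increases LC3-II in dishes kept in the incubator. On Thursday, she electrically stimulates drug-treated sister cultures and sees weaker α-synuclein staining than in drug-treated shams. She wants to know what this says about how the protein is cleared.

Question 1: Has she ruled out autophagy?

Answer: No. Monday's result applies only to unstimulated neurons. Stimulation can largely wipe out the signs of a bafilomycin block, and protein loss argues against a pathway only if that pathway demonstrably stayed shut. The interference is not widely documented, so she must look for it in her own cultures.

Question 2: What should she run next?

Answer: She needs sham and stimulated neurons, each given either vehicle or bafilomycin. Stimulation should occupy the last two hours of an uninterrupted six-hour treatment. She should prepare lysates as soon as it ends, before markers have a chance to reaccumulate, and blot for LC3-II and a loading control.

Question 3: How should she judge the outcome?

Answer: She subtracts normalized vehicle values from bafilomycin values, checks that the sham difference is positive, and divides the stimulated difference by it. A result near one supports the usual reading of her experiment. A result far lower, allowing for variation between repeats, means inhibition is unconfirmed and the clearance route remains unknown.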